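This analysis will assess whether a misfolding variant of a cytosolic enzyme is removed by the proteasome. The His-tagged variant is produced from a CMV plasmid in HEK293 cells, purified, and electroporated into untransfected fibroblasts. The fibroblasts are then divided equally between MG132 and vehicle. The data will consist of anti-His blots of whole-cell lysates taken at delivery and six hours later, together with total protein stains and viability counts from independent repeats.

We will compare the fraction of protein remaining directly between treatments. Prolonged, high-dose MG132 can deplete a transgene's mRNA, even under a constitutive promoter, and so weaken a band expected to strengthen. That requires the treated cells to be making the protein. These fibroblasts receive finished protein and carry no construct, so no transcript control is needed. Each six-hour band will be corrected for loading and divided by its value at delivery. Greater retention with MG132 in viable cells will be read as support for proteasomal degradation.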